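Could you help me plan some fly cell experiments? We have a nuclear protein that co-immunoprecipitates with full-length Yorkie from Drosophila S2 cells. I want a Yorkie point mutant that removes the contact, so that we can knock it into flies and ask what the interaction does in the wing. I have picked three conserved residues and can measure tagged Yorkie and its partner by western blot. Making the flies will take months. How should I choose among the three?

Most people would choose the alanine mutant that brings down the least partner. That could select an allele that merely attracts more inhibitory phosphorylation. Phosphorylation at S168 keeps Yorkie in the cytoplasm, so your wing phenotype might then reflect general Yorkie inhibition. I don't know that your candidates do this, but you can check before making flies.

1. Locate S168 in your isoform. Build eight constructs: wild type, S168A, the three candidates, and each candidate combined with S168A.
2. Precipitate them side by side and probe for Yorkie, partner and phospho-S168. The S168A lane should lack the phospho-signal.
3. Express both partner and phospho-signal per unit of precipitated Yorkie. Judge singles against wild type and doubles against S168A, which may bind more on its own.
4. Set aside candidates whose phosphorylation climbs and whose binding returns with S168A, since they probably act through regulation. Incomplete recovery leaves both explanations open.

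Favour a mutant that fails on both backgrounds. Then check its folding, test Scalloped binding for selectivity, and measure transcriptional output separately.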